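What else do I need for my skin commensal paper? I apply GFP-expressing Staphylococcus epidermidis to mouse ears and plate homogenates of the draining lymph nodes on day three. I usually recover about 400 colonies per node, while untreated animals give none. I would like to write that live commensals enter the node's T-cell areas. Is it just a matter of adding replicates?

Best answer: You need to see where those bacteria sit. A dissected node comes with its capsule and bits of lymphatic vessel, where drained bacteria can lodge despite careful cleaning. These can yield hundreds to a thousand colonies with almost nothing inside, and replicates will simply repeat that result. Evidence for that range is limited, so measure the distribution for your species.

Set aside some animals for culture and others for microscopy. Leave the microscopy nodes in their adjacent tissue. Give them 24 hours in 4% paraformaldehyde and 24 hours in 30% sucrose, both at 4°C, then freeze in embedding medium and cut lengthwise at 10 µm, sampling several depths.

Work out how much to image. With N bacteria and a fraction f examined, you expect N × f sightings. For your 400, imaging 10% gives about 40. The chance of seeing none is exp(−N × f), or higher if they clump, so a rare interior population may require the entire node.

Stain with anti-B220, anti-CD3 and DAPI, keeping the reporter channel free. If GFP is faint, mScarlet may help. Compare against mice given nonfluorescent bacteria, and confirm that colonies grown without selection still glow. An antistaphylococcal antibody can confirm identity, although it labels debris too.

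The part that matters most is tiling complete sections at around 40×, borders included. Put each intact bacterium into one of four bins: surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. Give the counts and the share in the last two bins for every mouse.

Growth plus bacteria in T-cell zones supports your sentence for day three, though fluorescence cannot certify any single cell as alive. Growth with only peripheral bacteria shows drainage. You can add CD11c to look for dendritic cell association, which would suggest carriage without proving it.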